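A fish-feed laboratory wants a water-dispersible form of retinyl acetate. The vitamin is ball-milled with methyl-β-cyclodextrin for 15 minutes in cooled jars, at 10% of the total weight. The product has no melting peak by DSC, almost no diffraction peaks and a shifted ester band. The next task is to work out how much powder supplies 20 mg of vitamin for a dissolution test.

Start with what happens in the jar. Each impact produces local heat and shear that cooling cannot eliminate, so a low-melting, fragile compound may partly decompose. Its products remain in the powder and still have weight. They can also give weak diffraction and shifted bands, so those signals prove neither integrity nor inclusion.

Let N be nominal loading and R the fraction recovered intact. A powder mass m contains m × N × R of vitamin. Dividing the amount dissolved by m × N therefore gives R at most, and missing vitamin looks like poor dissolution.

It follows that content must be measured first. Extract several fresh portions for HPLC, with an unmilled blend to check extraction. Then calculate:

- Measured loading is L = intact vitamin mass / powder mass.
- Recovery is R = L / N, allowing for moisture.
- The powder required is 20 mg / L.

Lipoic acid can lose roughly two-fifths, but that narrow evidence cannot predict your R. If it is low, extract longer and assay jar rinses. If the deficit persists, compare spray-drying and freeze-drying by recovery, since extra powder also brings extra degradation products.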